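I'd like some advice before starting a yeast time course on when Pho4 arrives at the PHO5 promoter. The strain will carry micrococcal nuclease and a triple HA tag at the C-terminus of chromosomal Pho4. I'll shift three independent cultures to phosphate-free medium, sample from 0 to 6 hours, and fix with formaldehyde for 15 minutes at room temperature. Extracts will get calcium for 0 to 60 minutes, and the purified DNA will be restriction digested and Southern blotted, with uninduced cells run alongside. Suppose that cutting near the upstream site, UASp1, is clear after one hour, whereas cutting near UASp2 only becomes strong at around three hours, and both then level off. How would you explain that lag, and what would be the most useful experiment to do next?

I start with where the two sites sit. In the repressed PHO5 promoter, UASp1 lies in an exposed stretch between nucleosomes, whereas UASp2 is inside nucleosome −2. Pho4 entering the nucleus can therefore bind UASp1 promptly and, with Pho2, recruit the machinery that uncovers UASp2. Gradual depletion of phosphate stores and variation between cells would spread that opening over hours.

Could the nuclease fusion be a poor activator and create the delay? It would have to slow remodeling substantially. Yet Pho4's activation domain is near the N-terminus, away from the tag, and early UASp1 cutting shows that the fusion enters the nucleus and binds DNA. Strong UASp2 cutting by three hours also fits ordinary PHO5 induction. I think serious impairment is unlikely, and comparing acid phosphatase induction with an untagged strain would check it cheaply.

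I also wonder whether cutting faithfully reports binding. The sites are only about 100 base pairs apart, so nuclease tethered at UASp1 might reach DNA near UASp2 once the nucleosome leaves. That would have to supply most of the late signal to change my interpretation. Since UASp2 is a high-affinity site that should be occupied once exposed, I expect it to contribute little, and a UASp2 point mutant would tell me.

My explanation is therefore that nucleosome −2 excludes Pho4 from UASp2 until Pho4 bound at UASp1 has triggered remodeling. Next, I would repeat the time course with remodeling blocked, using a Pho4 fusion that lacks its activation domain but retains DNA binding and nuclear import. I would measure nucleosome −2 opening by ClaI accessibility in the same samples, with the UASp2 mutant alongside as a specificity control. I expect UASp2 cutting to track opening with the intact fusion, while the activation-defective version still cuts at UASp1 but leaves UASp2 largely uncut.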